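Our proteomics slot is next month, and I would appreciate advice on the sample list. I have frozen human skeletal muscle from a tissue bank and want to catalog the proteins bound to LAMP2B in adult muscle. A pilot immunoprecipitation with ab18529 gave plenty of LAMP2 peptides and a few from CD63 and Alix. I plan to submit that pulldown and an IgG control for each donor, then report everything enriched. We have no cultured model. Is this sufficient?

Add an anti-LAMP2A pulldown with ab18528 for every donor. Antibody ab18529 can precipitate substantial LAMP2A, so partners of that isoform, including CD63 and Alix, may be enriched over IgG and enter your catalog under the wrong name. Peptides from the shared luminal domain will not tell you which isoform you caught.

Before submitting anything, precipitate equal portions of one extract and blot the eluates with both isoform antibodies. LAMP2A in the ab18529 eluate means that the sample is mixed. This behavior is known from a single human cell line, and muscle may differ.

Next, using unsaturated bands on the same blots, divide each candidate's signal by the LAMP2A signal in each pulldown. Similar ratios suggest that LAMP2A alone explains it, although this is only a rough guide because tail antibodies may displace partners.

In the proteomics, call hits favoring anti-LAMP2B candidates and leave shared hits unassigned. If capture was mixed, state that your antibody also recovers LAMP2A. Firm assignments must wait for cells in which you can show persistence after LAMP2A knockout and loss after LAMP2B knockout.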